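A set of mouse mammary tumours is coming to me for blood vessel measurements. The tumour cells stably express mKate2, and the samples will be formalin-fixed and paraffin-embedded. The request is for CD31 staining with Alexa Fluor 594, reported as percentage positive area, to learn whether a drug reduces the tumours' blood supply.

I could end up counting tumour cells as vessels. Virally expressed mKate2 is known to stay fluorescent in paraffin-processed mouse lung, and it passes the same Texas Red filters as Alexa Fluor 594. For these tumours, that is a reason to expect interference and check.

I'll process matched tumour sections with and without the reporter, omitting only the antibodies, then image them at my planned exposure to look for bleed-through and choose a threshold. I'm keeping Texas Red free of stains and ordering Alexa Fluor 647 as my first choice for CD31.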